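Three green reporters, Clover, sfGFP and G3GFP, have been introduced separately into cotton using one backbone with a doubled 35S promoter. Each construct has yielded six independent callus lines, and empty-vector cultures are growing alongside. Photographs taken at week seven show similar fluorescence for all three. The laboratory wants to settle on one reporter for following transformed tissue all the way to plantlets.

Model the signal as S = B + kPV, where B is background, k reflects imaging, P is promoter activity and V is the variant's fluorescence per unit of transcription.

Matching promoter, stage and settings cancels k and P, apart from insertion effects:

R = (S_candidate − B)/(S_sfGFP − B) ≈ V_candidate/V_sfGFP.

V can change with differentiation, so callus cannot settle the choice. G3GFP pales in four-month somatic embryos, while doubled 35S keeps sfGFP and Clover bright. Therefore measure R again in embryos, taking B from empty-vector embryos. A decline across independent lines implicates the variant.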